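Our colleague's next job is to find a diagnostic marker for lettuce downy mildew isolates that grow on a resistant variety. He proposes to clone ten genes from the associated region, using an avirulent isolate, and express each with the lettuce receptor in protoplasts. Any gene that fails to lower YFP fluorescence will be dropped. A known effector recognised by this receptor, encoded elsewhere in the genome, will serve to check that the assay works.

The rule for dropping genes could remove the one he wants. It assumes that the region encodes something the receptor recognises, yet a virulence region can encode a suppressor of the response. Wheat mildew virulence on Pm4 maps to such a gene, SvrPm4. Whether this lettuce pathogen does likewise is for his experiment to find out.

He should first examine the known effector's sequence and expression in a few isolates of each phenotype, and confirm that it lies outside the region. If its variation follows virulence, pairwise tests are the right start. If it is intact and expressed in both groups, he needs suppression wells on the first plate.

Next, he should establish that receptor plus effector kills lettuce protoplasts, with a receptor-only control to reveal autoactivity. A substitute species needs its own check, since a pair that kills host cells can fail in Nicotiana benthamiana.

The most important change is to clone every candidate from a virulent isolate as well, and test each allele with receptor plus effector, alongside the wells with receptor alone. GUS plasmid should keep total DNA constant. The result to look for is more YFP with the virulent allele than with receptor plus effector only, and no such gain with the avirulent allele. His present plan omits both the trigger and the allele expected to be active.

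Why would mapping lead away from the recognised effector? It detects only variation that follows the phenotype. An effector shared by both groups gives no signal, whereas a suppressor that differs between them can. How SvrPm4 blocks death at the molecular level is unresolved, but this test needs no knowledge of the mechanism.

He should do the effector check now and, if both groups express an intact copy, drop no candidate until both alleles have been tested with it.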